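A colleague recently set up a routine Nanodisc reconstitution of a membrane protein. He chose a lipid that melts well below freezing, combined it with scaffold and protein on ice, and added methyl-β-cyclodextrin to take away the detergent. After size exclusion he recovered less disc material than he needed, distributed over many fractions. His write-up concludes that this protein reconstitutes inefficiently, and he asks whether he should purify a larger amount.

The write-up blames the protein too soon. With cyclodextrin, low temperature reduces disc yield and uniformity even in fluid lipids such as DOPC and DOPS. Before purifying more, he should bring a fresh aliquot to 30 °C for 5 minutes, add cyclodextrin equimolar to detergent, mix promptly and allow 10–15 minutes before cooling. That brief warmth is a better bet than a prolonged cool incubation. The evidence covers empty discs with C12E8 and MSP1D1, so other components need their own empty-disc temperature and time series, and he should verify that his protein stays active.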